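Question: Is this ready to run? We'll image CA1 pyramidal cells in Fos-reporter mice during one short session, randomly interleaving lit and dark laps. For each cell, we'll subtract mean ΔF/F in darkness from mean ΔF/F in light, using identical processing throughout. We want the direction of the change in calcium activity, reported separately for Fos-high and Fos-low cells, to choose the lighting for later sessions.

Best answer: Bleaching would be the usual complaint, but interleaving spreads it over both conditions.

I paused instead at your two populations sharing one readout, because an incidental property can make one read systematically low. In ion-conductance microscopy, surface charge changes the probe's hovering gap and distorts heights, although steps between identically charged surfaces come out right. Fos-induced CA1 cells have their own distortion: in slices they give smaller transients per spike, so imaging probably understates their firing relative to non-induced cells.

To mislead you, that would have to enter a comparison of magnitudes between the groups. You subtract each cell from itself and ask only for the direction. Scaling down both its lit and dark signals shrinks the difference but cannot reverse the sign. Run it as planned, with the same processing for every cell.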